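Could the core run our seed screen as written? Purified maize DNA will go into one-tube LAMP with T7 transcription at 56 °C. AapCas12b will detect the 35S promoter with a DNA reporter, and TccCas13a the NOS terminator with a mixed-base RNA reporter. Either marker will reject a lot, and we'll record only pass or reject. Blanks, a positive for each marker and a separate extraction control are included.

Your two nucleases share a pool of reporters, and in such mixtures an enzyme with broad tastes can produce its partner's signal. Activated AapCas12b can cut mixed-base RNA, though it spares poly(U), so 35S alone might light the NOS channel. Findings vary between labs, and anyone reporting the markers individually should check the Cas12b target alone against the RNA reporter.

To mislead you, though, that extra signal would have to change a decision. It requires activated Cas12b, which means 35S is present and the lot is already rejected. In a lot with neither marker, Cas12b stays inactive and there is no crosstalk.

We'll therefore run the screen with your reporters and controls unchanged, and score a signal in either channel as a rejection.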